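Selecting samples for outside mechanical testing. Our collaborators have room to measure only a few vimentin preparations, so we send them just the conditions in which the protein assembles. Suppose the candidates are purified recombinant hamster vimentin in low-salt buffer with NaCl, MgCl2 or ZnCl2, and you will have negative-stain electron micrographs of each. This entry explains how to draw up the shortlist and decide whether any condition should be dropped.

1. Judge NaCl and MgCl2 from the micrographs, because their regular filaments show well on grids.
2. Never drop zinc because its grid is nearly bare. Zinc gives scarce, irregular material on fixed grids, although it makes this vimentin associate reversibly and form long, thick fibres on glass.
3. Assemble the zinc sample directly on a slide. Mix 5 µL of 10 µM protein (5 mM PIPES, pH 7.0, 0.1 mM DTT) with 5 µL of 5 mM ZnCl2 and add a coverslip. After 15 minutes at room temperature, view it unwashed by differential interference contrast. This reveals the fibres that grids do not show.
4. Incubate another portion with 500 µM ZnCl2 for 1 hour, spin at 100,000 g for 30 minutes at 4 °C, and compare pellet with supernatant. Glass or shear might contribute to the fibre shape, whereas pelleting detects association in solution regardless of shape.
5. Expect fibres and pelleted protein. On that result, put zinc on the shortlist and send the slide images and pelleting data with it.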